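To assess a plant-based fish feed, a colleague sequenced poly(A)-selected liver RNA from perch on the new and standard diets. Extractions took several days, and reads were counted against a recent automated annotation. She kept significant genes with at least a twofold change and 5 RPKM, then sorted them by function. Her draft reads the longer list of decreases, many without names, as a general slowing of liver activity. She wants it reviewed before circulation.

RNA-Seq libraries retain some rRNA even after poly(A) selection, and the amount can differ between groups. If an annotation lists ribosomal DNA segments as genes, they collect those reads and can pass all her filters as a block. In soybean Wm82.a2, they can account for a quarter to a third of one direction. Whether this perch annotation contains any is the first thing to establish.

1. Identify the models by sequence, because names may be absent or wrong. Compare all transcripts with nuclear and mitochondrial rRNAs, beginning at about 90% identity over 100 bases, and inspect doubtful matches.

2. For every library, calculate f = rRNA-matching reads / total reads, counting each read once. Plot it by diet and extraction day. Relative to mRNA, the flagged models should change together by roughly the ratio of f/(1−f) between diets.

3. Discard rRNA reads or flagged models before repeating normalization and testing, with one entry per locus. Splitting multimapping reads fractionally would leave the underlying difference. Use RPKM = 10^9 × count / (length in bases × mapped non-rRNA reads), and apply the abundance cutoff to the higher group's mean.

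4. Leave ribosomal protein genes in, as their own category. Their transcripts are true mRNAs and need not follow rRNA.

5. Tabulate increases and decreases with and without rDNA models, then redo the functional percentages. This matters most, because her conclusion rests on the imbalance.

6. Plot the remaining hits against f within each diet. Any that follow it may be overlooked rDNA or effects of library preparation.

These precautions are reasoned from limited evidence and have not been benchmarked. Her table will show how much they matter here. Little should change if the reference lacks such models or f is low and balanced. If f does differ, she would need an independent assay on unselected RNA before attributing that to the feed.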